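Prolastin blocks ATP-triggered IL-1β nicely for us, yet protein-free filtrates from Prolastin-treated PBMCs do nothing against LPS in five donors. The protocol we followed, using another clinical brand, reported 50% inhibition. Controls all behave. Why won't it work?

My best bet is that Prolastin has too little free thiol. Filtrate activity against LPS appears to need antitrypsin's single cysteine, Cys232, to be free. It is mostly capped in Prolastin, whereas Zemaira is purified with a reducing step that frees it. Blocking ATP-triggered release can favor the oxidized form instead, so one result does not predict the other.

1. Measure free thiols in both brands after buffer exchange, which does not uncap the cysteine. Then compare their filtrates within donors, without serum, since it contains antitrypsin and antioxidants. The thiol's role is unproven, so check whether treating Prolastin with DTT, then thoroughly removing the DTT, makes it work.

2. Brands also differ in excipients and small contaminants, which can enter the filtrate without coming from the cells. Compare both before and after buffer exchange, including filtrates from incubations without cells. Activity without cells, lost after exchange, points to the formulation.

3. Your filtrate may contain a mediator that only blocks the ATP response. Test it in your working ATP assay, alongside filtrate from untreated PBMCs. Inhibition there would show that you are making an active filtrate that does not act against LPS alone.

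4. The mediator may be too dilute or lost in handling. If both assays are negative, use fresh filtrate from a denser culture, prerinse the membrane to remove glycerol, and match the protocol's cutoff, timing and LPS dose.

Start with the thiol assay, run the ATP test while you obtain the other brand, and ask the protocol's authors for their lot details and whether they exchanged the buffer. More donors are unlikely to help. If a thiol-rich lot also fails, treat the effect as not reproduced under your conditions and build on the ATP model.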